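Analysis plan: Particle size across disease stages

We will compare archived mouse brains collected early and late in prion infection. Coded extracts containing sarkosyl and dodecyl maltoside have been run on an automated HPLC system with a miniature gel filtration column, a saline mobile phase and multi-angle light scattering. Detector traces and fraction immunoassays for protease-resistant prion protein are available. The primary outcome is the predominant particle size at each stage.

Sizes will rest on velocity sedimentation of loads and peaks against standards, using density-matched samples and gradients with and without detergent. Large prions can elute near BSA, apparently sticking to columns until micelles release them. Micelles can also dominate scattering, so we will inject detergent blanks. Where methods conflict, we will report sedimentation bounds.

We expect mostly hundreds of kilodaltons to megadaltons in late disease, while small oligomers may predominate early, as after in vitro amplification. Because other laboratories' results are mixed, the analyst must verify each preparation.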